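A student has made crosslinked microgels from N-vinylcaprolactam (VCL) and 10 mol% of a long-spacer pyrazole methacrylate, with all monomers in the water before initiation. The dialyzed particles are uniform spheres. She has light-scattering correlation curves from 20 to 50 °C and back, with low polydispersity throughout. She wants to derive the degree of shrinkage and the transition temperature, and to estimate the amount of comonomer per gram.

Feed becomes a poor guide when a fast comonomer holds hydrophobic groups close to the backbone. Short-spacer pyrazole methacrylamides can exclude VCL, giving unresponsive, almost pure comonomer spheres near 15 mol%, and delayed addition only partly corrects their enrichment. This student used a long-spacer methacrylate, a type that follows its feed at 5–15 mol%. She can keep her batch recipe and use the ordinary analysis.

1. Begin with the source of the signal. Brownian motion makes the scattered light fluctuate. For a narrow population, the field correlation decays as exp(−Γt), where t is the lag time. Fit the decay rate Γ at each temperature.

2. Convert that rate to a diffusion coefficient using D = Γ/q². The scattering vector is q = (4πn/λ)sin(θ/2), for solvent refractive index n, vacuum wavelength λ and scattering angle θ.

3. Diffusion equals thermal energy divided by friction, and a sphere's friction coefficient is 6πηR. The hydrodynamic radius is therefore R = kT/(6πηD), where k is Boltzmann's constant and T is absolute temperature. Use the viscosity η of water at each temperature, since it nearly halves over this range.

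4. Volume scales with the cube of radius, so the swollen-to-collapsed volume ratio is (R₂₀/R₅₀)³. The fraction of hydrodynamic volume lost is 1 − (R₅₀/R₂₀)³.

5. Plot radius against temperature and take the steepest decline as the transition. The consistently low polydispersity gives no sign of aggregation. Overlay the cooling curve to assess reversibility.

6. One mole of repeat units contains about 0.10 mole of comonomer, of molar mass M, and 0.90 mole of VCL. Neglecting crosslinker, it weighs 0.10M + 0.90 × 139.2 grams. The comonomer content is thus approximately 0.10/(0.10M + 125.3) moles per gram.

She should label that last value as calculated from feed. Agreement with feed is established for only a few such monomers, and proton NMR against an internal standard can supply a measured value if she later needs one.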